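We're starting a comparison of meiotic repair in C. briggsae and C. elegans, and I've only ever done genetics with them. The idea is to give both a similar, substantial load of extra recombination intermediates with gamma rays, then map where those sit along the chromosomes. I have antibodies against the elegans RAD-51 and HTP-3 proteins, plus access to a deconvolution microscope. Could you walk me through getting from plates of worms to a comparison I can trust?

Match the species by induced RAD-51 foci, since equal doses may give different loads and break estimates overpredict foci.

1. Pick L4s and age them overnight at 20°C.
2. Dissect, fix in 1% paraformaldehyde for five minutes, freeze-crack, dip in cold methanol and stain overnight.
3. Validate both antibodies in briggsae, looking for continuous axes and radiation-induced foci. If either fails, tag the protein.
4. Pilot 0, 10, 20, 30 and 45 Gy at one and four hours, aiming for about 20 extra, separable foci. In elegans, expect to need roughly 30 Gy at one hour; 60 Gy can erase their normal bias toward chromosome arms. This varies between labs, so check counts and positions in both species.
5. Image whole mid-pachytene nuclei, trace axes in 3D and record fractional focus positions. Add FISH to identify and orient chromosomes, or use spreads if tracing is difficult.
6. Score blind alongside unirradiated controls, with five gonads per condition in three independent runs, comparing gonads rather than pooled foci.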